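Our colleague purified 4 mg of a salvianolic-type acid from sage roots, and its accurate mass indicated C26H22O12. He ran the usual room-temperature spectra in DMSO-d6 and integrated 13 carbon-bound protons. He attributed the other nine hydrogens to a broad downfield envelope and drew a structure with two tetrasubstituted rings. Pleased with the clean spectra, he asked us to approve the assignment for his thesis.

The assignment is premature, because he has shown only that there are at least 13 C–H protons. His nine exchangeable protons came from subtraction, so their agreement with the formula proves nothing. Acids of this family can lose individual aromatic and oxymethine resonances to broadening in an otherwise excellent spectrum. Each overlooked ring proton then gets drawn as a substituent. An empty spot in the room-temperature HSQC offers no protection, since the cross-peak can be lost as well.

We recommend that he add a few microlitres of D2O to the existing sample, reacquire, and overlay the two traces. He should integrate anything new, however broad, against a sharp one-proton peak and revise his total. If carbons or correlations are still lacking, he should collect HSQC and HMBC at about 328 K. Methanol-d4 or acetone-d6 is the fallback for persistent broadening.

Experience with this remedy is limited, so we cannot predict how many protons, if any, will emerge. We will review the rings when all 22 hydrogens are supported and each splitting has its partner.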